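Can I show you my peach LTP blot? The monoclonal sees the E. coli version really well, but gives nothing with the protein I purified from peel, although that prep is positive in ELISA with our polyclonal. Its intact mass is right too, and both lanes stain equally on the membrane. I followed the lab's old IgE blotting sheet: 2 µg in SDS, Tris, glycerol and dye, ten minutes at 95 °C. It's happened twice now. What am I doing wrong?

The likeliest problem is that your sample buffer, as listed, has no reducing agent. IgE protocols often omit it to preserve conformational epitopes. Peach LTP has four disulfides and can stay compact or refold even after boiling in SDS, whereas the E. coli version is often incompletely or incorrectly disulfide bonded. A monoclonal against a linear epitope could therefore see the recombinant while the same site stays hidden in the peel protein. Your mass, ELISA and staining all suggest that the prep and transfer are fine.

Run both proteins with and without fresh 100 mM DTT, heating for five to ten minutes at 95 °C. Leave empty lanes between the reduced and unreduced pairs, since reductant diffuses. Use a 15% or Tricine gel and a 0.2 µm membrane, and probe a duplicate with the polyclonal. If the peel band appears with DTT, you have your answer. Don't worry if reduction shifts the band or weakens the polyclonal signal.

LTP can reoxidize during the run and transfer, so I'd include an alkylated pair too. Heat with 20 mM DTT in SDS at about pH 8, cool, then add iodoacetamide to 60 mM for 30 minutes in the dark. The treated recombinant tells you whether alkylation itself harms the epitope.

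If the peel protein is still negative, the monoclonal may recognize a tag or cloning junction, especially if it was raised against that construct. Test an unrelated protein with the same tag and linker, or cleave the tag off. An isoform difference is less likely, but check that your clone encodes the mature sequence your peel mass matched. In either case, you'd need another monoclonal or your polyclonal for the natural protein.

If reduction does rescue it, keep this antibody for reducing blots, but test it on folded peel LTP in solution before trusting it to measure native allergen.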